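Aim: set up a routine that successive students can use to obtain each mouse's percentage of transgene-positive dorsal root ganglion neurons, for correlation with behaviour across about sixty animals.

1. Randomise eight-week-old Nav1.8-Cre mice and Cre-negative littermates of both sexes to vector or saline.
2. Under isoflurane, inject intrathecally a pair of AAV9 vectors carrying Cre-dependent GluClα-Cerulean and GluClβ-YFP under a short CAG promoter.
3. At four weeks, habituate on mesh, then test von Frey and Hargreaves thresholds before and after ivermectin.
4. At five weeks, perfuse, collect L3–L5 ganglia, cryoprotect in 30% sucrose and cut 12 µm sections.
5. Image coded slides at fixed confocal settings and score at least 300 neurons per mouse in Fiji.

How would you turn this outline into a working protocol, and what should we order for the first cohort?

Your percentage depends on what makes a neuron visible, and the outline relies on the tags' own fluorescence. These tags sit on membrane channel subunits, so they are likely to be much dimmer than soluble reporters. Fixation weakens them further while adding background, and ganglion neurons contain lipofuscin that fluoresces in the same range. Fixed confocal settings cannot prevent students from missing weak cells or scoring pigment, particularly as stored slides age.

The next question is whether an antibody would lift these cells clear of background. Principles alone cannot settle that. What has been found experimentally with tagged GluCl after intrathecal AAV9 is that signal can stay too weak to score even with immunostaining. The evidence is qualitative, so the size of any undercount is unknown.

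I would make RNAscope your primary readout, since it does not depend on protein abundance. Order the kit, an eGFP probe matched to both tags, positive and negative control probes, a tyramide fluorophore and NeuN antibody before culling. Keep sections RNase-free, pretreat with peroxide and protease, hybridise for two hours at 40°C, amplify and costain. Score 300 neurons against the negative-probe mean plus two standard deviations, reporting mRNA for either subunit.

As a small check, stain neighbouring sections from the first three injected Cre mice with anti-GFP. Clear probe signal with ambiguous staining means the antibody is missing cells. Crisp staining with matching counts means it is adequate for your vectors. If both are blank despite a good positive-control probe, suspect the injection or vector.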